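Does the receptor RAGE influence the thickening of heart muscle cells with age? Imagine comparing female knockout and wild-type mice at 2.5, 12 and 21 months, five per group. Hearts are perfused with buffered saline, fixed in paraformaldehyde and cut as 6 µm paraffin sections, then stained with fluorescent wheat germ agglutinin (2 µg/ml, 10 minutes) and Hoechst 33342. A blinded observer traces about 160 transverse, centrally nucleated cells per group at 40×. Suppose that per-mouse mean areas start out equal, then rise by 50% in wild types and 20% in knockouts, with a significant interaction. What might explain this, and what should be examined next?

I'll start with the size of the effect. From equal baselines, old wild-type cells reach 1.5 and knockouts 1.2, so knockout cells end up 20% smaller in area, or roughly 11% in diameter. The interaction rests on per-mouse means, so it reflects differences between animals.

Could processing produce that? Paraffin embedding shrinks tissue, but shared shrinkage cancels in these ratios. I would need about 11% extra linear shrinkage confined to the older knockouts, which seems unlikely with identical handling. Choosing transverse, centrally nucleated profiles also limits distortion from oblique cuts. Saline perfusion doesn't guarantee diastolic arrest, and contracted cells are fatter, but old wild-type cells would have to be consistently about 20% more shortened. I'd expect that variation mostly to add scatter.

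What about the length I can't see? Knockout cells would need to be 25% longer to have the same volume. That would be substantial remodelling, and even then they would have thickened less. Missing length limits what I can say about total cell volume, but leaves the finding about thickness intact.

I would therefore read this as evidence that RAGE contributes to age-related cardiomyocyte thickening in female mice. Most plausibly, accumulating ligands such as glycation products, S100 proteins and HMGB1 stimulate hypertrophic and inflammatory signalling through MAP kinases and NF-κB. Because the knockout is presumably body-wide, it could also act indirectly, by reducing arterial stiffening and cardiac load.

Next I'd measure blood pressure and pulse-wave velocity, heart weight relative to tibia length, and wall thickness, chamber size and function by echocardiography, to see whether thinner cells mean protection or accompany dilation. I'd add collagen staining, Nppa and Myh7 expression, ligand levels and isolated-cell dimensions. An adult-induced, cardiomyocyte-specific deletion would then test whether RAGE acts in the muscle cells themselves.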